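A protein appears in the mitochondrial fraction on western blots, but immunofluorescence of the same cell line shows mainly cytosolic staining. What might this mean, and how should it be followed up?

Most likely the protein is mainly cytosolic, with either a small mitochondrial pool or some carryover into the fraction. Loading equal protein per lane greatly over-represents mitochondria, while diffuse cytosolic staining easily hides a minor pool. Alternatively, the antibody may miss the mitochondrial form in fixed cells or recognise different proteins in the two assays.

I would follow up in this order.

1. Rerun the blot with equal cell equivalents of input, cytosol and mitochondria. If only a few percent is mitochondrial, the two results agree.

2. Check purity on the same blot, using TOM20 for mitochondria, LDH for cytosol, calnexin for ER and LAMP1 for lysosomes. Crude pellets routinely contain other organelles, so see whether the protein stays with mitochondria after extra washes and a Percoll gradient.

3. Validate both signals by knockdown or knockout. Any signal that persists despite good depletion is probably nonspecific.

4. Test antibody access by co-staining for a matrix protein such as HSP60. Saponin or low digitonin can leave mitochondria sealed, so try 0.2% Triton for 10 minutes, or methanol fixation at -20°C for a masked epitope.

5. Uncover a hidden pool by releasing the cytosol with about 25 to 50 µg/mL digitonin for one to two minutes before fixation, then image against TOM20 by confocal. Loosely bound protein may also wash out.

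6. If the association holds, treat intact mitochondria with proteinase K, around 50 µg/mL for 20 minutes on ice, with and without Triton. Digestion alongside TOM20 indicates surface exposure, whereas protection until detergent is added suggests import. Extraction with 0.1 M sodium carbonate then helps distinguish integral membrane proteins from soluble or peripheral ones.

If the result remains ambiguous, use split GFP targeted to the relevant mitochondrial compartment, which reports only that pool. Tag the C terminus, since an N-terminal tag can block import.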